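Can tidying data make a common organism look rare? Food microbiologists count bacteria by sequencing the gene gyrB, but in many species their primers mostly copy a relative, parE. Deleting those reads as junk shrinks those species in the census. Any cleanup misleads when part of the target meets its definition of rubbish.

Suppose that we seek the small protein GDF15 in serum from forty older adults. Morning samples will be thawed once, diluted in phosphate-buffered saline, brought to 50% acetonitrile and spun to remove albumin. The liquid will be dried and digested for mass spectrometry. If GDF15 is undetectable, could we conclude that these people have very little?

Here rubbish means anything insoluble, and whatever target meets that definition vanishes unrecorded. The pellet corresponds to the deleted reads. GDF15 lost there would make a well-supplied donor look deficient, so the conclusion would be unsafe. Unlike reads, though, the pellet cannot simply be added back, since that restores the albumin.

The separation itself must change. For unknown reasons, added salt makes small proteins precipitate at lower acetonitrile percentages, while clearing albumin takes about 60%. Saline leaves no percentage that both clears albumin and keeps the target. Mix 50 µL of serum with 50 µL of pure water and 150 µL of acetonitrile, omitting urea because the solvent already partly unfolds proteins. As the evidence is qualitative, confirm the separation by immunoblotting both liquid and pellet for GDF15.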